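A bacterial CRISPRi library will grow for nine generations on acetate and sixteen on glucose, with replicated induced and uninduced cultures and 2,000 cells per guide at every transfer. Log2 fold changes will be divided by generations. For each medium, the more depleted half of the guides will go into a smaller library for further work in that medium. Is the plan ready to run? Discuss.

Model answer. A transfer bottleneck might be feared, but 2,000 cells per guide is ample. More interesting is the assumed proportionality, since a relationship imposed in error shifts the estimates that depend on it. Depletion need not rise linearly with generations, so division can make an equally costly knockdown look condition-specific. Testing such differences may require estimating strain doublings, aligning them by cyclic LOESS and restoring counts.

For that harm to arise, however, a score from one screen must be set against a score from the other. Here each guide competes only with guides grown in the same medium for the same generations. The scaling may well be nonlinear, but dividing a whole list by nine or sixteen cannot change its order. Run the screens as planned, rank each list, and take the more depleted half.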